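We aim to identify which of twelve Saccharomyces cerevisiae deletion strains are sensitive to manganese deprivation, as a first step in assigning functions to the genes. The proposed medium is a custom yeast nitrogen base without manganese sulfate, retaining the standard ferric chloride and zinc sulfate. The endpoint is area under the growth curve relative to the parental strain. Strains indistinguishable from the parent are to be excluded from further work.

Exclusion will require a comparison with and without iron. As little as 1 µM iron restores growth of the manganese-sensitive Staphylococcus aureus ΔrsaC mutant in medium lacking manganese, iron and zinc. Yeast may or may not share this behaviour, so a negative in the proposed medium will be provisional.

We will prepare a depleted base without those three metals and verify that the parent grows enough for a deficit to be measurable. After preculture in that base, each strain will enter five arms: no addition, 1 µM manganese, 1 µM iron, 1 µM zinc, and the proposed medium. A strain already suspected of manganese sensitivity will serve as a reference.

The mutant-to-parent ratio will be calculated within each arm. A low ratio in the base that recovers with manganese defines a candidate, regardless of recovery with iron. Candidates will need independent evidence, for example from a manganese-starvation reporter, before the defect is called manganese-specific.

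Strains whose deficit persists in the proposed medium will continue in it. Those whose deficit shrinks there or with iron alone will advance in iron-free medium.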